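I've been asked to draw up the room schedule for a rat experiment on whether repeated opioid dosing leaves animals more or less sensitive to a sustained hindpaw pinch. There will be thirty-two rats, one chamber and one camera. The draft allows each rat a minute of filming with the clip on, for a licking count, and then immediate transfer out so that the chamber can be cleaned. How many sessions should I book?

The slot length assumes that one kind of act, in one short window, tracks the whole response. But a short window holds only so much activity. As a reaction grows, a different act may fill it, and the original count can shrink.

In mice, the act that takes over is paw shaking, which probably limits licking while the clip is on. Sensitized mice also keep licking after release, when controls soon stop. For rats this is only a suspicion, but if it holds, we could report opioid-induced hypersensitivity as lingering analgesia, and my timetable would have cut off the footage that helps distinguish them.

I'll book a pilot first, with treated and control rats, each filmed for a baseline, the clip minute and five minutes afterward. Plots of shaking against licking, with bout timelines, should show whether one replaces the other, and the controls will tell me whether five minutes covers recovery. Provisionally I'll allow fifteen minutes per rat, plus habituation, in four sessions of eight. I'll also reserve scoring time for three main outcomes: shaking during the pinch, licking during it, and licking after removal.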